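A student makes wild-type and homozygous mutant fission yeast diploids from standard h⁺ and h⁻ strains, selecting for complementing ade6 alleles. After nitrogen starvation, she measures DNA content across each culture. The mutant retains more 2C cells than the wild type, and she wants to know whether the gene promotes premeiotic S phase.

A quick reading could blame the mutation for cells that were never able to begin meiosis.

1. What else could remain at 2C? Such diploid cultures include cells expressing just one mating type, whereas meiosis requires both.

2. Is the 4C peak safer to interpret? No, because mated and clumped cells inflate it.

3. How should she repeat the comparison? She should use mat1-P and mat1-M parents that both carry the nonswitching H1Δ17 mutation, link a different antibiotic marker to each allele, and select diploids on both drugs.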